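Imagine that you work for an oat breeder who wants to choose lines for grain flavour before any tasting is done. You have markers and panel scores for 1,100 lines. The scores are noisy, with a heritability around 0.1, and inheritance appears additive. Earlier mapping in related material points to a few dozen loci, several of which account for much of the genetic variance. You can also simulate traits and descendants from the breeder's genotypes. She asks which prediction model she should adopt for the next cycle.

Start by testing a tuned random forest against GBLUP at different QTL numbers, because that number largely determines which ranks lines better. Simulate nested sets of 50, 100 and 5,000 loci at her population size and heritability. As the count rises, expect the forest to decline and GBLUP to stay nearly flat.

Her mapping makes the sparse end plausible, and there the forest can win modestly. You might choose GBLUP automatically for additive, scarce, noisy data. Yet it shrinks markers under one common prior variance, while trees can keep splitting near the important loci. With roughly 50 QTL, a small training set and low heritability favour the trees.

Choose settings on a separate replicate, then apply both models to about 20 common replicates. In the descendants, correlate predicted with true breeding values, and summarise the paired differences with standard errors.

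Remember that this guidance derives from one livestock simulation design, and that major genes on a polygenic background remain untested. Simulate that case too, and include Bayesian variable selection before advising her.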